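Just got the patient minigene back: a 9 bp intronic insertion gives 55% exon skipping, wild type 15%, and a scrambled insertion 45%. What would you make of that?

Most of the effect seems to come from inserting nine bases at that position, whatever their sequence. The scramble reproduces 30 of the 40 percentage points of extra skipping, so my first guess is altered spacing or disruption of an existing element. The variant could still be damaging, but you don't yet have good evidence that it creates a silencer.

Location is the best clue. Within about 50 bases upstream of the exon, it could interrupt the polypyrimidine tract or move the branch point away from the acceptor. Just downstream, it could disturb the donor or a neighboring enhancer. Deeper in the intron, a split enhancer or altered RNA structure is more likely. The other possibility is that both inserts are silencers, because scrambling preserves composition and a short, pyrimidine-poor or repetitive sequence may stay active. Run all three through SpliceAI and a motif search, and check any nearby splice site with MaxEntScan.

I wouldn't interpret 55% versus 45% until it holds across at least three independent transfections, ideally with two plasmid preps. Keep the PCR in its exponential range and sequence the products to exclude cryptic site use.

Next, I'd test two or three unrelated 9 bp inserts with different compositions, plus a substitution of the native bases spanning the insertion point that leaves the length unchanged. If every insert causes skipping and the substitution doesn't, spacing is the likely explanation. If the substitution also causes skipping, you've probably hit an existing element. If only the patient insert and its scramble do, pursue composition or a shared motif.

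For the clinical question, patient versus wild type remains the relevant comparison. Check whether skipping shifts the frame or removes an essential domain, and seek patient RNA from an expressing tissue, since 15% background skipping suggests your minigene may exaggerate the effect. If you can culture the cells, include four to six hours of cycloheximide to reveal transcripts lost to nonsense-mediated decay.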